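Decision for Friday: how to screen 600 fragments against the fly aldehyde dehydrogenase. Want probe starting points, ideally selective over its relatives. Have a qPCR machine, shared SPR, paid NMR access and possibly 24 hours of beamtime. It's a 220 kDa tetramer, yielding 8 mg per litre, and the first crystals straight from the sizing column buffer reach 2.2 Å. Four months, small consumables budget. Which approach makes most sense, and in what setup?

I'd screen by crystallography, since 2.2 Å is already workable and binding poses show which fragments reach residues that differ in the relatives. Favour the substrate channel over the conserved NAD site. Your crystals are probably apo, so regrow them with 5 mM NAD and no substrate. An empty cofactor site can leave loops mobile, swamping PanDDA hit detection with false events despite good diffraction.

Spend month one confirming beamtime, reproducible crystals and DMSO tolerance. NAD's effect varies between enzymes, so check its density and loop order after a mock soak. Then soak singly at about 25 to 50 mM, including 40 solvent controls. At 15 to 25 crystals an hour, 600 is tight, so use pairs if necessary. Save SPR for comparing hits and analogues across relatives, alongside an NADH activity assay.

If crystals or beamtime fall through, use STD NMR, which suits a 220 kDa protein. Pools of six at 500 µM each with 10 µM subunits need roughly 30 mg. Use the qPCR machine for buffer optimization, since weak fragments may barely shift a large tetramer's melting temperature.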